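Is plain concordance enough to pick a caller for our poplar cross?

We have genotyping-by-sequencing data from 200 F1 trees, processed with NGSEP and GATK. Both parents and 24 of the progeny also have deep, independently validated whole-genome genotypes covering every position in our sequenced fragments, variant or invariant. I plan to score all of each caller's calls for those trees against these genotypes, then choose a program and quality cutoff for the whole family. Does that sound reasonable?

Score each complete call set against the validated genotypes, just as you propose. Repeat over a range of genotype quality cutoffs, plot wrong calls against correctly recovered variant genotypes, and take the program with fewer errors at the yield you need. The best cutoff may differ between programs because their scores are on different scales. As usual, report false heterozygotes and false homozygotes separately.

Caller comparisons in families go astray when people have no truth set and fall back on segregating markers found by both programs. This excludes invariant positions where one caller has invented a few heterozygotes, so a large excess of false SNPs can pass unseen. In that case you would have to infer each site's Mendelian class from the family's heterozygosity and allele frequency to expose them.

Your reference includes invariant positions, and you are scoring every call in those trees. An invented heterozygote will therefore show up directly as a mismatch with a known homozygote. There is no need to substitute inferred classes for genotypes you already know, so ordinary concordance will answer your question.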